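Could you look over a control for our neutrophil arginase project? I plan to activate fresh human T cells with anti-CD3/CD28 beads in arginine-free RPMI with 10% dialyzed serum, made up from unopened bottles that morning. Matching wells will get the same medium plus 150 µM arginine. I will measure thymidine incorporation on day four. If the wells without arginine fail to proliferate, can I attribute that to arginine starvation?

Most people would simply compare the two sets of wells, and that is right here. Interpretation gets harder with human neutrophil supernatant, which carries a stimulatory effect alongside arginase and, in your arginine-supplemented medium, boosts proliferation after 24 hours of conditioning but suppresses it after 48. Your medium comes straight from the bottle, so no neutrophils have contributed anything, and arginine is the only variable. Use the same donor, serum lot and bead ratio throughout. If the supplemented cells divide and the others do not, report arginine starvation.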